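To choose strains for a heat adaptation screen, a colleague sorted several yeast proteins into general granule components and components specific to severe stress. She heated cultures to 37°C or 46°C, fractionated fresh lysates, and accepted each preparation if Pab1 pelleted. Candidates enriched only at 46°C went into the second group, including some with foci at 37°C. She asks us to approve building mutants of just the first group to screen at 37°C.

Native pellets retain only associations that withstand lysis, and mild-heat foci can shed proteins while Pab1 stays behind. Her groups may therefore reflect stability, excluding good candidates from the screen.

Before choosing mutants, she should rerun the fractionation alongside cells treated after heating with 1% formaldehyde for an hour on ice, followed by 0.1 M glycine. Any focus-forming candidate enriched at 37°C over fixed unstressed cells rejoins the screen, provided Pyk1 remains soluble. Such recovery is not widely established, so candidates with persistent disagreement between images and blots should stay under consideration.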